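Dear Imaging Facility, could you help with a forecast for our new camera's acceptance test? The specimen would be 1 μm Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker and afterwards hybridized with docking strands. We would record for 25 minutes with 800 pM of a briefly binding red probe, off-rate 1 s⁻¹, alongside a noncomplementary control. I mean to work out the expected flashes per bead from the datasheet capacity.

Measure the sites first, using your current camera. C1 beads prepared this way show about a thousandfold fewer accessible sites than the datasheet implies, so your forecast would be far too high.

Merge consecutive-frame detections into events and subtract the control to obtain E per bead. Assuming the DNA origami on-rate, 10⁶ M⁻¹ s⁻¹, your settings give roughly E/1.2 sites. Refine this by simulating binding with your off-rate, adjusting the site number until it reproduces E. Although its absolute accuracy is unproven, this count is what your forecast needs. Use it with that same on-rate.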